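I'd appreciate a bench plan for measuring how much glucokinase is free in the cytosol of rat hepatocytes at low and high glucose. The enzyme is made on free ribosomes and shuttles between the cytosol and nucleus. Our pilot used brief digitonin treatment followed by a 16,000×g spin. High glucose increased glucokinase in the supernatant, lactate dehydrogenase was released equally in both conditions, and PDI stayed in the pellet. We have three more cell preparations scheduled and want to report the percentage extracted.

Keep the digitonin exposure identical across conditions, because unequal extraction is the easiest way to create a false difference here. Your single spin is suitable.

That spin becomes misleading when the protein of interest enters the ER and travels in secretory vesicles. Those vesicles remain suspended and make enclosed cargo look cytosolic, even with no PDI in the supernatant. Glucokinase is made on free ribosomes and moves through nuclear pores, so it is never luminal cargo. You do not need an ultracentrifuge or a protease accessibility test for this comparison.

1. Divide each hepatocyte preparation into matched low-glucose and high-glucose cultures, and incubate them for the same time as in your pilot.
2. Rinse quickly and add equal volumes of isotonic digitonin buffer to equal numbers of cells. Use the pilot's concentration, temperature and duration, and stagger the samples so that none waits longer than another.
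3. Centrifuge at 16,000×g for 10 minutes at 4°C. Transfer the supernatant without disturbing the pellet, and record its volume.
4. Dissolve the entire pellet in a known volume of SDS sample buffer, shearing the DNA so that it loads evenly.
5. Run equal cell equivalents of the two fractions. Loading equal protein masses would distort their proportions. Include a dilution series to establish the linear range.
6. Probe for glucokinase, lactate dehydrogenase, PDI and a nuclear marker such as lamin B. Lactate dehydrogenase should be extracted similarly in both conditions, while PDI and lamin B should remain pelleted. Repeat any extraction that fails these checks.
7. Subtract background and calculate percentage extracted = 100 × supernatant / (supernatant + pellet).
8. Compare the glucose conditions within each preparation, and plot the three pairs, treating each preparation as one biological replicate.

With those controls satisfied, you can read a higher percentage as more freely extractable glucokinase at high glucose.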